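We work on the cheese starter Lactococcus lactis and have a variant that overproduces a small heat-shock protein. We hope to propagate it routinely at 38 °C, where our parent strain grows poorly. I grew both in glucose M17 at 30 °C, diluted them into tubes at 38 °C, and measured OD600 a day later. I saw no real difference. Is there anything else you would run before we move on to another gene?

A reading like yours comes from cells that were built at 30 °C and have divided only a few times since. They may draw on proteins and lipids from the cooler culture, so an advantage in sustained growth can be hidden for the first day or two. Evidence for this delay is narrow and comes from yeast, and its cause is unconfirmed. Before dropping the gene, follow your own strains through a week of transfers.

1. Confirm that 38 °C hampers the parent without stopping it, and control the temperature within 0.5 °C. Excessive heat can erase a real benefit.
2. Pick five colonies of each strain and grow them individually at 30 °C. Each founds a lineage that stays separate throughout.
3. Inoculate glucose M17 to OD600 0.1 and incubate at 38 °C under your usual static conditions.
4. Every 24 hours, mix, measure OD600, and reseed fresh medium at 0.1. Use transfer volume = 0.1 × final volume / measured OD600. For a 10 mL culture and a reading of 1.0, add 1 mL to 9 mL.
5. Carry on for seven passages even if the strains start out level. This step matters most. Graph all the readings, and go longer if either strain is still rising or falling. Let those trends, rather than p values, tell you when growth is stable.
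6. Compare the settled 24-hour densities. Choose the window beforehand, such as the last three passages, and enter one mean per lineage into a two-sided Welch's t-test, because a lineage's daily readings are not independent.
7. Run the same transfers at 30 °C to see whether any gain depends on heat.

Look for a gap that persists in consecutive passages and across lineages. If one lineage suddenly leaps ahead, suspect a spontaneous mutation and repeat with independent transformants. Daily density blends lag, rate and yield, so take a full curve in a late passage if you need a growth rate. This plan addresses routine warm propagation, and it won't tell you about surviving a brief cooking step.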